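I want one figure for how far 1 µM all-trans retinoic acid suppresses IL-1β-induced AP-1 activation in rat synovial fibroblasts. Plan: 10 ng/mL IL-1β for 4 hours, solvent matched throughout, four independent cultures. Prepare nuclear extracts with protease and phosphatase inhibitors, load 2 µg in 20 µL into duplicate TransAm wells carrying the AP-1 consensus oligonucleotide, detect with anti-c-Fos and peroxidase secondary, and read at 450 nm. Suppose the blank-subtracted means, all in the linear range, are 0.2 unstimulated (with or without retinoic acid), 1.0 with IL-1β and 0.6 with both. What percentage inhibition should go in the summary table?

I start from the rise that IL-1β produces, which is 1.0 minus 0.2, or 0.8. With retinoic acid the rise is 0.4, and since retinoic acid leaves the baseline alone, I can use the same subtraction for both.

If that halving later proved misleading despite clean controls, where would I look? One place is extraction. If retinoic acid made nuclear preparations dirtier, 2 µg would contain less nuclear protein and mimic inhibition. But it would have to dilute the nuclear material by about 40% to turn 1.0 into 0.6. That is implausible after a few hours at 1 µM, and the unchanged baseline also argues against it.

The other place is the step from binding to activity. The wells report c-Fos-containing complexes that bind an oligonucleotide, so they miss dimers lacking c-Fos and any repression through coactivators on chromatin. A transcriptional reporter could therefore give a different percentage. That would worry me most if I saw no effect, but here there is a clear fall in a standard measure of IL-1β-induced AP-1 activation. It affects how I label the number without undermining it.

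I would enter 50% inhibition, calculated as 100 × (1.0 − 0.6)/(1.0 − 0.2), and label it as IL-1β-induced AP-1 (c-Fos) DNA binding at 4 hours with 1 µM retinoic acid. Dividing by the whole stimulated signal would give 40%, but that includes basal binding that IL-1β did not induce.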